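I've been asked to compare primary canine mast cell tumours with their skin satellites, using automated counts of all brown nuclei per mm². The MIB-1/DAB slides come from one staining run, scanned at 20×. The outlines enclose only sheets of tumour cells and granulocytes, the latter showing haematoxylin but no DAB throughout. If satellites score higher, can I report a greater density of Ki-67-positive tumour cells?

Batch effects can't explain it, with just one run.

I am trusting a single colour to identify cells in a mixture, which overcounts whenever neighbours share the colour. In these tumours granulocytes often stain faintly, pushing up any-brown scores, and that's the reason for counting only strong nuclei.

But that requires brown granulocytes, and mine have no DAB. Stroma lies outside the outlines. Unstained leukocytes could dilute a percentage, but they add nothing to my count, and an intensity cut would discard real, paler tumour nuclei.

I'll count every brown nucleus as planned and compare within each dog. If satellites are consistently higher, I can report more Ki-67-positive tumour cells per mm².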